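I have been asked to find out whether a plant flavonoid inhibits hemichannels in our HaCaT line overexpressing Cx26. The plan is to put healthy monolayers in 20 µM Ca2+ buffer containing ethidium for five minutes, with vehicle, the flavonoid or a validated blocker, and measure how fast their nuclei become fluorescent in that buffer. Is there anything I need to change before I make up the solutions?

The combination of this line and 20 µM makes me stop for a moment. When these cells are equilibrated at that level and then given Ca2+ back, they lose the broad cytosolic wave that follows the initial spike. An assay based on the area under a Ca2+ indicator's trace then becomes much less sensitive, and I would start such an assay at 60 µM.

But what produces my signal? Ethidium passes through open hemichannels and fluoresces when it binds nucleic acids. I measure that while the cells are still in the low-Ca2+ buffer. I never restore Ca2+ during the measurement, and no part of my readout depends on a delayed wave. The exposure is short and the cells are healthy, so lowering Ca2+ to open the channels is appropriate.

I have no reason to add a comparison of starting concentrations. I will make the 20 µM buffer, use identical timing and camera settings across dishes, and compare the uptake slope with the flavonoid against the vehicle and blocker slopes.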